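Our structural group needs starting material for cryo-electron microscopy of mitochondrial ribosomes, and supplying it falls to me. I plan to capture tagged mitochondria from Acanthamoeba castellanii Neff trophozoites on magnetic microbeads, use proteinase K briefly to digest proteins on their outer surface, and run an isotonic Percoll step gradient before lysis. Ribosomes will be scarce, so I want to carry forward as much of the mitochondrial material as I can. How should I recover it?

Above all, I must locate the main band before withdrawing anything, and look for it at 35%/50%. That is where these bead-purified mitochondria go after brief proteinase K treatment. Taking the 25%/35% interface, as I would for untreated ones, would leave the main band and its ribosomes behind.

To catch it, I need 2 mL of 50% Percoll underneath 2 mL of 35% and 4 mL of 25%, with 0.28 M sucrose in all three. I will load the stopped, washed digest and run it in swinging buckets at 4 °C for an hour at about 42,000 g.

The extra depth does not mean that the organelles have burst, as both membranes appear intact in electron micrographs of the shifted band. Nor does it prove purity, so I cannot tell the structural group from position alone that cytosolic ribosomes are gone. About 2 mL taken around that lower band is what I will carry into lysis.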